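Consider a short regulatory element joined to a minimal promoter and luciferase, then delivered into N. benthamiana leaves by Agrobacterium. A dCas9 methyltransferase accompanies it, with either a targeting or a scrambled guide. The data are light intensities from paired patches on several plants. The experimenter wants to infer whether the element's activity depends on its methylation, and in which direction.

Calling equal intensities insensitivity would confuse an unchanged input with an irrelevant one. Write light as L × B × f(m), where L is the leaf's contribution, B is the effect of dCas9 binding, and f(m) is activity at methylation level m.

Let the host set a baseline h. Scrambled patches give L × f(h), so targeting/scrambled equals B × f(m)/f(h). If h is near its ceiling, a methyltransferase leaves m near h, and the ratio reduces to B whatever the shape of f.

We must therefore also lower m, using dCas9-TET1. Dead TET1 yields B alone, giving:

R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1) = f(m)/f(h).

Test log R against zero across plants. Negative values imply that methylation supports activity, and positive values imply repression. Since m appears to change locally, calculate R for individual guides, including a central one.

A high h is a thinly supported inference, so measure h and m by bisulfite sequencing. Low h favors the methyltransferase. With saturated h, test addition in budding yeast, where h is zero, although missing plant regulators may alter f.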